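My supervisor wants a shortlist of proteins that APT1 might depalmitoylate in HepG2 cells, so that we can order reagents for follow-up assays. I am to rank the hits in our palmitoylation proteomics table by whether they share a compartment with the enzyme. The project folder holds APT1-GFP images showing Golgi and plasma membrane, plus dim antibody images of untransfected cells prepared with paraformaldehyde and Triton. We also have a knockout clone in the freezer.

The whole ranking depends on APT1's location, and neither image set establishes it. The fluorescent tag appears to create the Golgi and membrane pattern, while ordinary permeabilization can leave the endogenous enzyme unseen, probably with its epitope buried. Native APT1 is mainly mitochondrial, so I could end up discarding good candidates.

Before ordering anything, I will stain fresh coverslips using denaturing retrieval in Triton's place. After fixation and quenching, that means half an hour in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, then five minutes under buffer at 95°C. I will cool, wash well, block overnight and co-stain with TOM20 or GM130.

Not every lab gets the same result, so I will thaw the knockout and run both genotypes through both preparations. If the signal is lost in knockouts, follows TOM20 and agrees with fractionation, mitochondrial hits move up my list. Cytosol-facing candidates stay eligible because retrieval could strip out soluble APT1. Each candidate will still need a direct depalmitoylation test.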